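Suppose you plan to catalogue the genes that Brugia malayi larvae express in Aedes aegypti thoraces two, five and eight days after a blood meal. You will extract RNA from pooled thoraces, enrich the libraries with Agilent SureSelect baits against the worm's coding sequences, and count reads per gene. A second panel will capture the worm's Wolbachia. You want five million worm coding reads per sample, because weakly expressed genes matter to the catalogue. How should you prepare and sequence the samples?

**1. Which RNA should go into each capture, and why?**

Split each extract before making libraries. Keep total RNA for Wolbachia, and plan on poly(A) selection for the worm. Worm captures made straight from total RNA carry through abundant rRNA, so they need roughly two to six times more sequencing for equal coding counts and can miss weak genes. Selecting first nearly eliminates that waste. One workable recipe starts selection with 1,000 ng of RNA and hybridizes 200 ng of library at 65 °C for 24 hours.

**2. How do you check that choice on your own material?**

Results differ between labs, so shallowly sequence a total RNA capture of the pool with the lowest worm burden. Map to mosquito, worm and Wolbachia together. Keep multimapping reads, because dropping them hides the repeated rRNA loci, and leave genes overlapping rRNA out of the coding counts.

If you can afford five million coding reads this way, total RNA will do. If rRNA crowds them out, capture a poly(A)-selected aliquot and adopt selection if it does better. If both do poorly, examine worm abundance, the baits and the annotation.

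**3. How much sequencing should you order?**

Required reads = desired coding counts / (target-mapped fraction × coding fraction).

The coding fraction is the share of target-mapped reads that are coding. Until the pilot supplies it, use about 0.5 for selected worm RNA, 0.2 to 0.3 for unselected worm RNA and 0.9 for Wolbachia. If 40% of a selected library mapped to the worm, you would order 5 million / (0.4 × 0.5), or 25 million reads. Subsample the final reads and plot genes detected against depth. Stop if the curve has levelled off, and sequence more if it is still rising.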